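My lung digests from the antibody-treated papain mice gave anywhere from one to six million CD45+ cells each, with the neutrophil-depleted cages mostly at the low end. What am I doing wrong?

Possibly nothing, as depleted lungs should yield fewer cells. Neutrophil loss alone is unlikely to explain a sixfold range, though, so I suspect variable recovery on top of a real effect.

First, use your existing files to calculate absolute counts for each population, and plot them by cage and processing order. Identify neutrophils by CD11b, Ly6C and scatter, excluding Siglec-F positive cells, since injected anti-Ly6G masks the stain. Gate eosinophils as Siglec-F positive and CD11c low, regardless of Ly6G.

- If everything is down together, including B cells and alveolar macrophages, suspect the preparation. Processing cage by cage can make waiting time or uneven mincing look like a treatment effect. Alternate groups, take the same lobes, and keep lavage and perfusion consistent.
- If the loss is mainly neutrophils and eosinophils, with good viability and steady resident populations, it may well be biology, so don't normalise it away. Depletion could be dampening the papain response, or even 1A8 could be removing eosinophils directly, since they can express Ly6G in type 2 inflammation. That's uncertain for papain, so check their Ly6G against an FMO in your isotype mice before crediting neutrophils. If you used Gr-1 rather than 1A8, it also removes monocytes directly.
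- If occasional mice in either group look almost naive, suspect papain delivery. Make it fresh and give 30 to 40 µL intranasally at a consistent depth of isoflurane anaesthesia, noting any that sneeze it out.

For the next digest, mince to about 1 mm and shake in 2 to 3 mL of RPMI with 1 mg/mL collagenase D and 50 to 100 µg/mL DNase I for 40 minutes at 37°C. Stop with cold buffer containing EDTA, press through a 70 µm strainer and lyse red cells briefly. Skip Percoll, and count an aliquot with CD45, a viability dye and beads before further washes, since each spin loses cells.

Mix treatments within cages and include a few PBS mice. To test your technique, mince one lung, split it evenly and digest the halves separately. They should agree within about 20%. If they don't, use BAL counts and histology to judge inflammation while you sort out the digest.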